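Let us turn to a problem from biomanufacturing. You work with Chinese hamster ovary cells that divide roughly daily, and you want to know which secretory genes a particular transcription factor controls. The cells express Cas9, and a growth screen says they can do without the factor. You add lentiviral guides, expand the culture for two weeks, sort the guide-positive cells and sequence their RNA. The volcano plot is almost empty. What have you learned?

You have learned what the pool looks like at two weeks, and the question about targets remains open. Hundreds of genes can shift on days three to five and look normal again by about day seven.

How could that happen after sorting? Well, carrying a guide does not make a cell null. Cells with a working copy may take over, even when a growth screen flagged nothing, or the knockouts may adjust. The pool's fold change is roughly one minus f plus f times r, where f is the null fraction and r is the fold change in null cells. If only a tenth are null, even a completely silenced target falls by just ten percent.

So harvest around day four, or day two for an essential gene, alongside controls of the same age. Now, laboratories disagree on how general this fading is, and protein stability shifts the timing. Test it yourselves on days two, three, four, five and seven, following protein loss as you go, and use the first day that gives a reproducible signature.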